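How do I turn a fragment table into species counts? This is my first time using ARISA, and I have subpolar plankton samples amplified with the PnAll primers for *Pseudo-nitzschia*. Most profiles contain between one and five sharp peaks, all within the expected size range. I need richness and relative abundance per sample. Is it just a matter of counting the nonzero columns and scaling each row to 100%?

That works only after you have selected the columns that really are *Pseudo-nitzschia*. Although called genus-specific, PnAll picks up *Fragilariopsis oceanica*, even in summer surface water. Counting it can double the richness of a species-poor sample while lowering every genuine percentage.

1. Measure your sizing offset with sequenced products, correct the lengths and keep 1 bp bins.
2. Select 142 (*P. pungens*), 147 (*P. obtusa*), 150/151 (*P. seriata*, though *P. australis* also gives 150), 168 (*P. delicatissima*), 178 (*P. arctica*) and 180 bp (*P. granii*).
3. Merge 150 and 151, count the selected species present, and scale only those columns to 100%. An empty row means zero richness and undefined percentages.
4. Express 190 bp (*F. oceanica*) and the leftover peaks separately as percentages of the original total. The leftovers cannot be assigned even to genus.
5. Add the leftovers, without 190 bp, to get upper richness and alternative percentages. Sequence whichever ones sway your conclusions.

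These sizes apply to Alaskan waters, so verify your region's list by sequencing your common peaks.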